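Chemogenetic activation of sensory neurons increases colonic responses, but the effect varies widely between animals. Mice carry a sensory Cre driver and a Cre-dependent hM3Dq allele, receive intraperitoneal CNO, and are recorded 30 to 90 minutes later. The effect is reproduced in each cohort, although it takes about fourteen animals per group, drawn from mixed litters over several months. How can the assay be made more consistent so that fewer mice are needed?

The biggest saving will probably come from making each mouse its own control. Needing fourteen per group implies an effect of roughly one standard deviation, and much of that spread is likely baseline variation from sex, litter and recording day. Record before and after injection, and give CNO and vehicle in counterbalanced order three or four days apart. If repeat measurements correlate well, seven to nine mice could replace both groups, plus Cre-negative littermates given CNO. For terminal recordings, use the pre-injection baseline as a covariate.

Next I would tighten drug exposure. CNO levels change considerably between 30 and 90 minutes, and some intraperitoneal injections land in gut or fat, producing apparent nonresponders. Dose subcutaneously with fresh, fully dissolved drug from one lot, and record in a fixed window, such as 30 to 45 minutes. Compare 1 and 3 mg/kg, if your line tolerates it, and use the lowest dose near the plateau. Deschloroclozapine at about 0.1 mg/kg is a good alternative with faster onset.

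Expression may also vary, particularly with an inducible or mosaic driver. Keep the reporter heterozygous, pass Cre through the same parental sex, and genotype for germline recombination, which routine PCR can miss. Timed matings will give you age-matched batches to test at one time of day, after two or three habituation sessions. If you use distension, fix the balloon depth and choose midrange pressures that leave room for an increase.

To find which matters most, plot your existing responses against baseline, time since injection, sex, litter and date, then give six mice CNO twice. If the same animals respond weakly both times, count receptor-positive neurons in their T13 to L1 and L6 to S1 ganglia. If the ranking shuffles, work on dosing and recording, and use those repeats to recalculate your sample size. Should the spread persist, an ex vivo colon and nerve preparation with bath agonist removes delivery as a variable, though it only tests afferent responses.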